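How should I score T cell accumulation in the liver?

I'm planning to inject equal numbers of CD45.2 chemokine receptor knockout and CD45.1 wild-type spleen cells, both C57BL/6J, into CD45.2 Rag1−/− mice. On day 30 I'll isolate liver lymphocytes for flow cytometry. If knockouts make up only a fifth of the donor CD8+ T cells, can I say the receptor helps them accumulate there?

You need another group first. In the spleens of such hosts at day 18, entirely wild-type C57BL/6J CD8+ cells already skew severalfold toward CD45.1, although CD4+ and B cells don't. Day 30 liver is an open question, but a similar skew there could account for your whole result.

Run parallel hosts with a wild-type littermate replacing the knockout donor, keeping everything else alike. Divide each liver's CD8+ CD45.2/CD45.1 ratio by its input ratio, and base your claim on the difference between the two groups.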